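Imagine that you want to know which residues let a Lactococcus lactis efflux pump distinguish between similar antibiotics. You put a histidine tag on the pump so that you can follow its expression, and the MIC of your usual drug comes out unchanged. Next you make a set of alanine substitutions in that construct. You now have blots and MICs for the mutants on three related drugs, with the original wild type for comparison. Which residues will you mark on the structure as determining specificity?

Don't mark any yet. The tag alone might lower resistance eightfold to one analogue while sparing your usual drug, and every mutant would inherit that apparent specificity. Run wild type, unmutated tagged strain and knockout side by side on all three drugs. Then divide the tagged strain's MIC by each mutant's. That ratio is what the substitution did. And if the tag does cost something? You can still follow expression, provided protection remains well above the knockout on every drug and you choose exposures from the tagged strain's own MICs.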